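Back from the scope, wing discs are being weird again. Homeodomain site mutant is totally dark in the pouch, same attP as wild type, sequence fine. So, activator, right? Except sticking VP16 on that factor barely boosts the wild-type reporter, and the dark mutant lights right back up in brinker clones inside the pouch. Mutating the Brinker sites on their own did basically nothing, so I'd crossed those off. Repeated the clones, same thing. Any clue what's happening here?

My bet is that the homeodomain factor is an anti-repressor: it keeps Brinker from shutting the enhancer down, while something else supplies the activation. That explains why its site is dispensable without Brinker and fits the weak VP16 effect. Mutating the Brinker sites alone would do little because the wild type is already protected, so put those back on your list.

The deciding construct is the homeodomain and Brinker site double mutant, at the same attP. If pouch expression returns, you have good evidence for anti-repression through those sites. Knocking down the factor should then dim the wild-type reporter but spare the Brinker site mutant.

The other real possibility is that your substitution created a Brinker site. Scan both strands across the changed bases today, and build a second, unrelated substitution alongside the double. If that one is bright, the original mutation was the problem.

If both stay dark, look for weaker Brinker sites you missed, ideally by gel shift, then consider an indirect effect through a Brinker target such as omb or spalt. Your existing images can help here. Brinker is very low in the central pouch, so rescue should be strongest in lateral clones and confined to mutant cells. Strong central rescue would be surprising, and I'd check Brinker levels and pMad in those discs before settling on the model.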